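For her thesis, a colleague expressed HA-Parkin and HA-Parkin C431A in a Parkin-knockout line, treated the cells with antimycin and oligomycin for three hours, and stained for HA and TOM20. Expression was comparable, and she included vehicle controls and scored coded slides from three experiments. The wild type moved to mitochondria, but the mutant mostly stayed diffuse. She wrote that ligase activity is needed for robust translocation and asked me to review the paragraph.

Her conclusion stands. Parkin first docks on the small amount of phospho-ubiquitin that PINK1 makes on a depolarized mitochondrion. It then attaches more ubiquitin, PINK1 phosphorylates that too, and further Parkin arrives. C431A cannot supply the extra ubiquitin, so weak recruitment is the expected result.

This comparison becomes misleading when Parkin is fused to something that self-associates. With dimeric GST or oligomeric Ash, the inactive protein can visibly accumulate through phospho-ubiquitin binding, probably because each bound molecule brings its partners along. Someone using those constructs could wrongly decide that catalysis is dispensable and would need to repeat the work with a small or monomeric tag.

Her constructs carry HA, a short epitope that does not bring Parkin molecules together. The staining antibodies were added after fixation and could not have affected recruitment. She has therefore already used a suitable design, and no retagging is needed. I recommended that she plot the fraction of cells showing translocation in each experiment, beside the vehicle values, and keep the paragraph as written.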